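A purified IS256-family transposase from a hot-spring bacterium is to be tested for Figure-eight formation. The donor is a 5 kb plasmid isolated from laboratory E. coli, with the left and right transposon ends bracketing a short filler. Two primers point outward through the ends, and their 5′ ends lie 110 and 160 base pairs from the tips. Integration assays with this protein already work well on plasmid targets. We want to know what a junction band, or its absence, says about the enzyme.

Begin with the band. Joining one strand across the two ends creates a template of 110 + 160 base pairs plus a short spacer from the attacked end's flank. Before PCR saturates, the signal is roughly

signal ∝ donor amount × fraction joined × amplification factor.

The fraction joined depends on both enzyme activity and donor topology during incubation. Plasmid from cells is supercoiled, which can push that fraction below detection. A blank therefore cannot establish inactivity. Good integration does not settle the matter, since that step can favor supercoiling while joining favors linear DNA.

Each term now dictates a step. To give joining its best chance, cut the backbone once before adding transposase, retaining both ends and flanks. To isolate the effect of that cut, run an equal amount of supercoiled donor. To match amplification, linearize that sample after stopping it. This last cut changes only the third term, so it cannot rescue the second.

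The topology dependence is known for one enzyme, and its size and cause are unsettled. Quantitative PCR on linear, relaxed circular and supercoiled donors would test it here.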